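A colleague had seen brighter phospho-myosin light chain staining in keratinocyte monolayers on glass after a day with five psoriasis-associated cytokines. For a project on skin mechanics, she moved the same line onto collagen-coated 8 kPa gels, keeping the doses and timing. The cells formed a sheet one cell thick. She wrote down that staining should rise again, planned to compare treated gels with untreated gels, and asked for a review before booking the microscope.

Check first whether the cultures being predicted are stratified. These cytokines can lower myosin phosphorylation in multilayered epidermis despite raising it in monolayers, so a forecast crossing that boundary may point the wrong way. Her sheet is one cell thick and attached to matrix, and the increase persists on gels of this stiffness. Her prediction is sound. She should image both groups with identical settings, subtract background, and divide treated by untreated mean intensity for each independent culture, expecting a ratio above one. The booking can go ahead.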